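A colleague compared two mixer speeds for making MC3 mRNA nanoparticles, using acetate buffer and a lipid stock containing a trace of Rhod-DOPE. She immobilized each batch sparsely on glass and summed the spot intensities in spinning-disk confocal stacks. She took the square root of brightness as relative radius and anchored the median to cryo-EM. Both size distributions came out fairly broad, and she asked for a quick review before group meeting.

The square root is the step to change. It assumes that the dye stays in the outer shell, but premixed Rhod-DOPE tends to scale with volume in these particles. The probable reason, which has not been tested directly, is that protonated MC3 captures the anionic dye during assembly just as it captures RNA.

Recalculate provisionally with r = r_median × (I/I_median)^(1/3). A spot eight times brighter than the median then has twice the median radius, where her conversion gives about 2.8 times. Dim spots were likewise made too small, so both distributions are probably narrower than she thinks.

She should then verify the exponent. This requires radii obtained independently of brightness, for example from calibrated scattering of the same spots. The slope of log intensity against log radius will be near 3 for volume and near 2 for area. Alternatively, she can include labelled mRNA and plot log dye against log cargo, omitting empty particles. With even loading, a slope of 1 supports the cube root and 2/3 supports the square root.

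For a signal that does measure surface, she should formulate with a fluorescent PEG-lipid.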